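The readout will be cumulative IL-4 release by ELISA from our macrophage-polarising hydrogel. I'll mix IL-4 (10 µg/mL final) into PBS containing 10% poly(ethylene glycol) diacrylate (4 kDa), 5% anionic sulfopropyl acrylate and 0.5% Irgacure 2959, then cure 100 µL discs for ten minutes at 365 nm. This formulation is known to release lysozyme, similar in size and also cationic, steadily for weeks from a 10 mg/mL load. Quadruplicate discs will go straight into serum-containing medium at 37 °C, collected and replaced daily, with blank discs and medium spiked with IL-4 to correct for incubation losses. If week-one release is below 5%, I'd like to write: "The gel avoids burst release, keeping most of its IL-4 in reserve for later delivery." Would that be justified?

Your sentence claims both that little IL-4 came out and that the rest remains available, while the ELISA measures only recognisable IL-4 in the medium. Each disc starts with 1 µg, so 5% is 50 ng, which should be easy to detect in ordinary culture volumes. Blank discs cover background, the spiked medium covers incubation losses, and transferring discs directly means no burst is discarded in a wash.

The spike never goes through curing, however. Your IL-4 is about 0.7 µM, alongside roughly 22 mM photoinitiator and a few hundred millimolar acrylate groups, during ten minutes of radical generation. Radicals can oxidise proteins or couple them covalently to the network, leaving them permanently trapped or unrecognisable to the antibodies. Acrylate will consume most of the radicals, but only a tiny fraction would need to reach the IL-4 to damage much of it.

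The lysozyme result might seem to answer this, since it shows that a protein of similar size can escape the mesh. But it was loaded at a thousand times the concentration. A process that damaged or irreversibly trapped 1 µg per disc would cost just 0.1% of the lysozyme and all of your IL-4. Losses needn't be a fixed amount, but abundant protein can dilute the damage and saturate the strongest binding sites in an anionic gel, whereas your precursor has no carrier protein to do either.

Release below 5% would therefore fit either a useful reservoir or a gel containing almost no deliverable IL-4, and your sentence would not be justified. I would write, "Less than 5% of the nominal IL-4 load was detected in the medium over seven days." Before claiming a reserve, extract week-one discs in high-salt buffer with carrier protein, alongside a spike-recovery control, and show that most of the load is recoverable and, after desalting, still polarises macrophages.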